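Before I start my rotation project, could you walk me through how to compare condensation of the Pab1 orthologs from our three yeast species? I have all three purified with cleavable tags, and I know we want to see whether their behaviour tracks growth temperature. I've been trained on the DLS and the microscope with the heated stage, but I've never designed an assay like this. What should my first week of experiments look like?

Aim to finish the week with a condensation onset temperature for each ortholog, measured by a slow DLS temperature ramp under identical conditions.

- On day one, cleave the tags and run size exclusion into one batch of buffer, such as 20 mM HEPES pH 6.4, 150 mM KCl and 2.5 mM MgCl2. Check that A260/A280 is near 0.6, since RNA suppresses Pab1 condensation.
- On day two, practise with one ortholog at 15 µM. Spin at 20,000 g for 20 minutes, confirm a steady radius around 4 to 5 nm, then ramp from 25 to 55 °C at 0.25 °C per minute in a capped cuvette. S. cerevisiae Pab1 should take off near 40 °C.
- On days three and four, run all three in shuffled order, working towards triplicates. Use fresh samples, since cooling does not readily reverse condensation.
- On day five, image sealed samples below and above each onset. Expect clusters of small particles rather than large liquid droplets.

Define onset beforehand as the temperature where the baseline radius doubles, then plot it against each species' optimal and maximum growth temperatures. Match pH especially carefully, because small differences can mimic a species effect. Each ramp takes two hours, so book the DLS now.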